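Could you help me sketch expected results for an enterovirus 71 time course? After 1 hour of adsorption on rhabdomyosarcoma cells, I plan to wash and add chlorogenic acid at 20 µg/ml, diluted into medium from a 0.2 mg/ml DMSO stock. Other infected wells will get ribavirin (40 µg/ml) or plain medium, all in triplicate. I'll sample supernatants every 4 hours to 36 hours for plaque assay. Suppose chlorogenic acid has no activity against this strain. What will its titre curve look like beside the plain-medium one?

A supernatant titre reflects how much infectious virus the cells make and release, so anything that harms the cells can mimic an antiviral. An inactive compound should reproduce the plain-medium curve only if its solvent is harmless.

At the usual 0.1%, DMSO would be of little concern. Here, however, the stock is 200 µg/ml and the final concentration is 20 µg/ml. That tenfold dilution leaves 10% DMSO, about 1.4 M, on the cells for up to 36 hours. This is far above the roughly 0.5 to 1% that most lines tolerate, and should cause rounding, metabolic suppression and substantial death. The plain-medium wells have no matching exposure. Leakage from damaged cells might release some virus early, but is unlikely to offset the lost production.

The chlorogenic acid curve will therefore most likely lie well below the control despite the compound being inactive. Both should start near the residual inoculum level. The control should climb from roughly 8 hours towards a plateau at 24 to 36 hours, while the treated curve rises weakly or stays flat, possibly below ribavirin. A 20 mg/ml stock diluted 1:1,000, with 0.1% DMSO in every arm and an uninfected viability check, fixes this. An inactive compound should then overlap the control.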